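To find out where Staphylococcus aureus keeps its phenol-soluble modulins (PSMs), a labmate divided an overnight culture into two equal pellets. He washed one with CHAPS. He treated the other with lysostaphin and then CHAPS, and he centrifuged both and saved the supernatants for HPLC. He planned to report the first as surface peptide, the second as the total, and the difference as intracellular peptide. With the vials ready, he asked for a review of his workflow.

The telling detail is that the "total" sample was centrifuged after its cells were broken. Such an extract contains more protein but yields less PSM than a CHAPS wash of intact cells. The peptides may cling to released proteins or lipids and leave with the debris, although this has not been demonstrated. His subtraction could therefore be negative, and even a positive difference would not measure the cell interior.

The review recommended dropping both the total and the subtraction, and measuring the surface pool as follows.

1. Pellet 5 ml of overnight culture and analyze the medium separately.
2. Vortex the unbroken cells for 10 minutes in 300 µl of 6 M guanidine hydrochloride. CHAPS at 2% also works, but guanidine pairs good recovery with little column wear.
3. Centrifuge at about 20,000g for 5 minutes and dry the supernatant.
4. Extract the residue with 1 ml of 40% acetonitrile and centrifuge. Dry 800 µl, dissolve it in 300 µl of water, clarify, and inject 100 µl.
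5. Use a polymeric reversed-phase column at 1 ml/min with 0.1% trifluoroacetic acid, reading at 215 nm. Hold 50% acetonitrile for about 32 minutes to resolve PSMα1 from δ-toxin, then rise to 90% over 18 minutes.
6. Convert each peak to mass with its N-formylated standard. Divide by the culture equivalent injected, which is 5 ml × 0.8 × 1/3, or 1.33 ml.
7. Check for breakage by running equal cell equivalents on SDS-PAGE. The wash should have fewer bands than a lysate.

Because the loss rests on sparse evidence, he should determine its size himself. He can prepare intact and lysed portions with and without known peptide added before centrifugation, then calculate recovery as (spiked − unspiked) / amount added. A guanidine extraction of the debris may locate missing peptide. The intracellular amount will remain unknown.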